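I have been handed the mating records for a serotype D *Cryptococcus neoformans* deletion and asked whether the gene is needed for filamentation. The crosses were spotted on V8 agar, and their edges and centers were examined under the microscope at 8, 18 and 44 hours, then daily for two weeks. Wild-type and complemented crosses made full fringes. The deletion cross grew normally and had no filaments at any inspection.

A fringe forms when mating filaments grow out beyond the spot. Losing a repressor can bring filaments by about 8 hours yet leave a thin fringe later, so a reduced fringe would send me to early onset and the interior of a diluted spread. Labs differ on that reversal, so it needs checking in each strain's early records. Here those records show no filaments, and none ever followed. Ordinary spots are adequate for complete sterility. I will score them as usual and report that filamentation requires the gene under these conditions.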